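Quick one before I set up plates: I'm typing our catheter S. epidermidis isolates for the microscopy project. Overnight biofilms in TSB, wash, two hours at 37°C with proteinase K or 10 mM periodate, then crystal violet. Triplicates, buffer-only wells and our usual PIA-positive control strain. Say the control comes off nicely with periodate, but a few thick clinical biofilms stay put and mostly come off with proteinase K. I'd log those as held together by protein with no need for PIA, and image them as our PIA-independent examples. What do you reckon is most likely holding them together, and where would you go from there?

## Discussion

Protein is the natural first thought, since S. epidermidis can build biofilms with Aap or Embp, and strongly PIA-based films usually withstand proteinase K. Your buffer wells cover simple washout, and the control shows that the periodate is active. So I believe protein matters in these isolates. The claim that they need no PIA, though, rests on periodate doing nothing.

Could PIA be structural and still survive that treatment? Periodate opens sugar rings between neighboring hydroxyls, which in PIA means carbons three and four. That does not directly cut the 1,6-linked backbone, so oxidation need not produce detachment. The resulting aldehydes can also react with amino groups in the matrix, potentially helping it stay together. A thick film of mixed protein and PIA could therefore remain after two hours while your control, with a different thickness and composition, lifts off. Results on this are mixed, though, and some labs see no periodate resistance in PIA-dependent films.

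Would that mixed film come away with proteinase K? It could, if proteins anchor it to the plastic or tie the polysaccharide to the cells. Crystal violet cannot distinguish a sheet losing its footing from a matrix dissolving. Extracellular DNA might contribute too, but testing it would not settle your label. Since ica genes are common in catheter isolates and your exceptions are the thick films, I take hidden PIA seriously.

My reading is that protein, plausibly Aap or Embp, very likely helps hold them together, with a real risk that some also depend on PIA. Log them as protease-sensitive and periodate-resistant for now. Before imaging, treat those few with dispersin B, which does cut the PIA backbone, alongside your positive control, and check them with a PIA-specific antibody. Use the ones that resist the enzyme and lack staining as your PIA-independent examples.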